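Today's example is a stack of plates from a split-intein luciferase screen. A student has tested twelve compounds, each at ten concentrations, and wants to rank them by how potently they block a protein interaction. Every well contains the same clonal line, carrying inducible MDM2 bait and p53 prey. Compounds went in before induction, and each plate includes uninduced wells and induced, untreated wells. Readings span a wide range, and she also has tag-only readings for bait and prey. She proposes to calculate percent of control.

Does she need anything more elaborate? Think about when these readings mislead us. If we compare many different protein pairs, each brings its own expression levels and its own background. That background may rise less than proportionally with the product of the tag-only signals, so dividing by the product overcorrects. In that setting, we fit a log-log line through dozens of non-interacting pairs and ask how far each candidate sits above it.

Now look at what is in her wells. It is one bait and one prey, in one clone, throughout. There are no differences between pairs to remove, and her plate controls already set the scale.

So she should proceed as planned. For each well, subtract the mean uninduced reading, divide by the difference between the untreated and uninduced means, and multiply by 100. Fit a dose-response curve for each compound, and rank by the concentration giving half-maximal inhibition. As with any luciferase screen, she should then check that the best compounds do not simply harm the cells or suppress the reporter.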